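Staining for neuronal nitric oxide synthase is meant to confirm that a genetic label has reached the intended hippocampal neurons. After routine fixation, however, many correctly labelled cells appear negative, probably because the fixative conceals the antibody's binding sites. Brief, weaker fixation reveals more of them.

Flow cytometry meets a related difficulty with Siglec-1. This receptor binds neighbouring sugars, which shield it from antibody 7-239 until an enzyme removes them. In each case, the target's chemical condition determines how much of it is counted.

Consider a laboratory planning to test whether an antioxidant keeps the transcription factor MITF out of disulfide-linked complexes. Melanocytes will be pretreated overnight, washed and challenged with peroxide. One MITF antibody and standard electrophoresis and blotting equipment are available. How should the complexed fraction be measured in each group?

These groups also differ chemically, so a single probe may overlook more molecules in one than in the other. Peroxide, like the fixative, probably obscures a binding site, although the modification is unknown. Scoring monomer loss would exaggerate complexes, and an antioxidant that merely preserved detection would be credited with preventing them. Reduction restores detection, much as sugar removal does, but it also breaks the links under study.

A MITF band that disappears and returns with dithiothreitol (DTT) may thus represent protein that mostly never left monomer size. A diagonal gel resolves this by sorting molecules before reducing them.

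Treat cells with 100 mM N-ethylmaleimide for five minutes, lyse, and separate without reductant, mixing ladder into the samples to mark the diagonal. Incubate each excised lane at 65 °C for 15 minutes in DTT, starting at 500 mM and titrating until recovery plateaus. Run the strip into a second gel under reducing buffer, and blot. Measure the diagonal monomer spot, D, and the summed spots at that height from larger species, C. Compare C/(C + D) between groups, treating it as semiquantitative because large complexes may enter gels poorly.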